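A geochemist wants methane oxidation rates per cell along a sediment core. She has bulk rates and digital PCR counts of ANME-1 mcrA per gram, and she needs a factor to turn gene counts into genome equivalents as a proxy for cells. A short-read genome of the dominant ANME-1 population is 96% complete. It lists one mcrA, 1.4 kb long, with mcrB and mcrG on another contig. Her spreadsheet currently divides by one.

An annotation counts only genes that survive both assembly and gene calling, and similar copies can fail at either stage.

Consider an ANME-1 chromosome with a 1.7 kb mcrA beside mcrBG and a closely matching 1.4 kb copy elsewhere. Short reads from their shared region fit both places, so the assembler may stop inside the operon copy. The caller may then skip the remnant. Two loci become one listed gene, while completeness barely changes. Each consequence of this process gives a test.

1. A truly shorter copy can lie wholly inside a contig. Measure the distances from all mcr genes to their contig ends.
2. A separate locus has its own surroundings. Look for flanking XerC/XerD-type integrases, sometimes accompanied by COG4090.
3. A skipped remnant remains in the DNA although it is absent from the proteins. This gives the key test: search everything from mcrG to the contig end in six frames against full-length ANME-1 McrA, aligning nucleotides if the remnant is tiny.
4. One gene supplies each position once. Align both sequences to a full reference. Shared positions beyond assembler overlap, with different neighbors, imply two loci. Complementary pieces running off their contigs allow one.
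5. Real loci in one genome should have junction reads, consistent graph paths, similar depth and ANME-1 affiliation. Check each.

Now let C be measured copies per gram, R the rate per gram, and n the loci per genome that the assay detects. Genome equivalents are C/n, so the rate per genome equivalent is Rn/C. If both loci carry the primer and probe sites, n is two, and dividing by one doubles the abundance and halves the rate.

If too little DNA follows mcrG, report both values. The two-copy arrangement is documented only in metagenome-assembled genomes, so confirm it and the binding sites with long reads or sequenced PCR products.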